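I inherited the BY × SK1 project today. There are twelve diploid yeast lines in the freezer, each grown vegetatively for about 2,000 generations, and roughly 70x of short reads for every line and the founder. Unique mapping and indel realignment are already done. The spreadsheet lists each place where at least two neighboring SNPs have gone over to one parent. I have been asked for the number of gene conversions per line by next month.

Adjacent SNPs are often read from the same DNA fragments, so one alignment problem can make several look homozygous in a diploid. With real events so scarce, I can't assume that 70x makes the two- and three-marker rows believable.

I'll recheck that the markers are heterozygous in the founder and callable everywhere, then screen depth for deletions. My working count will include only unmerged runs reaching ten SNPs. Everything smaller stays unconfirmed, and I won't label it conversion.

Ten is only lightly tested, though, and I don't know our own overcount. That makes thawing several lines the urgent job. I need all four spores of a tetrad from each sequenced, because haploids spare me the difficult heterozygous calls. A row passes at 4:0 and fails at 2:2 or 3:1. I'll work out failures over tests for each marker count, find where failures stop for good, and use that cutoff across all twelve lines.

This will cost me some real short conversions, so I'll present totals at several cutoffs. Any small tract we care about needs spore or Sanger support and its own table.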